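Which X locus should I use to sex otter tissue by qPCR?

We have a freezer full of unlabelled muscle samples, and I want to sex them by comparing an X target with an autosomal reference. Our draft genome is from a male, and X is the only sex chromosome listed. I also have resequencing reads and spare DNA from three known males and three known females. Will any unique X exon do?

The usual approach is to choose an exon outside the dog pseudoautosomal region and expect females to amplify one cycle earlier. Its flaw is that it trusts the label. A male assembly can carry megabases of Y inside its X or an autosome, so females might lack your target, or even your reference.

Check both with your reads. Divide each otter's depth by its autosomal depth, keep uncovered positions, and calculate mean female depth over mean male depth in local windows. A whole-X average would hide a misplaced block.

Take your target from a stretch with a ratio near 2, and your reference from an autosomal stretch near 1. Treat anything under about 0.3 as possible Y, and test it by PCR on your known animals. A product in every male and no female would give you a useful second sexing marker.

Real Y sometimes exceeds 0.3, so avoid ambiguous windows. Primers can also pick up a related X copy, so validate the final assays on all six otters first.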